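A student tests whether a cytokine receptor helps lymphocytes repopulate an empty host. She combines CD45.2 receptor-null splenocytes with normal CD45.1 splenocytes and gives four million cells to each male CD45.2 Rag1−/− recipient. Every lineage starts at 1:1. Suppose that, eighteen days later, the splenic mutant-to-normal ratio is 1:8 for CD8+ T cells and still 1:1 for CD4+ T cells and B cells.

**1. Do the unchanged lineages show that the receptor explains the CD8+ deficit?**

No. Wild-type CD45.2 cells can also lose two- to tenfold here, solely among CD8+ cells.

**2. What should she add?**

She needs concurrent, matched recipients of wild-type CD45.2 littermate cells and the same competitors. Evidence on the bias is sparse, so she must measure it herself.

**3. How does she isolate the gene's effect?**

She averages log2(output ratio/input ratio) within each group and subtracts control from mutant. If controls also went from 1:1 to 1:8, the estimate would be −3 − (−3) = 0.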